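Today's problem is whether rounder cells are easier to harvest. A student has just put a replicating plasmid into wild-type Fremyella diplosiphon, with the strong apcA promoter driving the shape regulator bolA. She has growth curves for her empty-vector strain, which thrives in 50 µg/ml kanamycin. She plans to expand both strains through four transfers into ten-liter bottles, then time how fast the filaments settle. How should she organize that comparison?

First, drop the kanamycin to 3.5 µg/ml for both strains, with a backup near 2. Otherwise she may have nothing to harvest. Such overexpressors may sustain only about a tenth of the empty-vector dose, probably because stronger selection favors extra plasmid copies and lethal BolA levels. One green flask can mislead her, since early growth can overstate the sustainable dose about fourfold. The evidence is limited, so she should pellet samples over several subcultures, watching for blue or pink supernatant, which signals lysis. Once growth is stable and an immunoblot confirms overexpression, she can scale up.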